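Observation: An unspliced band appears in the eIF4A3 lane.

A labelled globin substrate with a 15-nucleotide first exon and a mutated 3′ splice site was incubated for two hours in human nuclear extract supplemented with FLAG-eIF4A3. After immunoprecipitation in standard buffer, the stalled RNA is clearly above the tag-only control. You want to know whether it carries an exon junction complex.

Likely cause: This exon is too short for deposition, but mild buffer preserves loose eIF4A3 association with stalled spliceosomes.

Remedy: Repeat with and without 1% Empigen BB in the binding mixture and every wash. Include a normal substrate and parallel reactions spliced with FLAG-Y14. Skip crosslinking, because clamped eIF4A3–MAGOH–Y14 tolerates this detergent so well that even the indirectly bound Y14 retrieves mRNA.

Interpretation: If the stalled band disappears while both baits still recover normal spliced mRNA, it reflected recruitment alone. If the mRNA disappears too, troubleshoot the pulldown before concluding anything.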